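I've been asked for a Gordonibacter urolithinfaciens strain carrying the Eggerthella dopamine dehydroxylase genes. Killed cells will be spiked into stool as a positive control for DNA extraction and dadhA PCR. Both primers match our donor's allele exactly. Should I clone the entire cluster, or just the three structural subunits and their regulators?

Primer mismatch is the first thing anyone would query, and the exact match disposes of it. The shorter option does lift a few well-labelled genes out of a larger working unit, which can strand an enzyme without partners that nobody thought important. In Gordonibacter, this one needs dadhD–H, including a helicase-domain gene and a hypothetical gene, probably for its production and operation. For dopamine conversion I would need to start from the whole co-induced cluster.

But missing partners can only spoil a result that depends on the enzyme. My cells will be dead, and the assay detects their DNA. The short construct will be inactive and still provide exactly the same PCR target.

I'll take the smaller insert, which is easier to assemble, verify its sequence, and prepare aliquots of killed cells for the extractions.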